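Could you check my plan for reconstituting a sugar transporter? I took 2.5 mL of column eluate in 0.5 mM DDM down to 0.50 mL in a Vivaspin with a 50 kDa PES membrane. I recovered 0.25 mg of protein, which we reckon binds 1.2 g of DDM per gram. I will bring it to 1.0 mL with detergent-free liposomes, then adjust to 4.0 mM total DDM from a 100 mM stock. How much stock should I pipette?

A quick calculation would put your free DDM at 2.5 mM, on the grounds that 70 kDa micelles cannot cross a 50 kDa membrane. That is probably about five times too high, and your addition would fall short by roughly a third. Micelle mass and cutoff do not predict retention, so work from the device instead.

1. Choose the retention factor, cf, which runs from zero for free passage to one for complete retention. Dilute DDM goes essentially straight through your type of concentrator, so use zero. With 50 kDa regenerated cellulose or 30 kDa PES, you would need about 0.6. A very different starting concentration would also call for a fresh value.

2. Calculate free DDM as initial × [1 + cf × (n − 1)], where n is your fold concentration of five. It remains 0.5 mM, giving 0.25 µmol in 0.50 mL.

3. Add the bound DDM, which stays with the transporter. You have 0.25 mg × 1.2 = 0.30 mg, or 0.59 µmol at 511 g/mol. The total is 0.84 µmol.

4. Calculate stock volume as (target concentration × mixture volume − amount present) / (stock concentration − target concentration). This gives (4.0 × 1.0 − 0.84) / (100 − 4.0) = 0.033 mL, so plan on 33 µL.

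5. Check the factor by spinning 2.5 mL of buffer in the same way. Assay the feed, retentate and filtrate, make sure the amounts balance, and calculate cf = (final − initial) / [(n − 1) × initial]. Use proton NMR with 1 mM DSS, compare integrals per proton, and correct for dilution. Integrate the one-proton maltoside signal at 5.34 ppm, keeping DDM above about 0.2 mM in the tube.

If you can spare some protein, assay that too, using the same signal because the alkyl peaks overlap with protein. My factor has only limited replication behind it, and protein, carried-over lipid or a fouled membrane may hold back extra detergent.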